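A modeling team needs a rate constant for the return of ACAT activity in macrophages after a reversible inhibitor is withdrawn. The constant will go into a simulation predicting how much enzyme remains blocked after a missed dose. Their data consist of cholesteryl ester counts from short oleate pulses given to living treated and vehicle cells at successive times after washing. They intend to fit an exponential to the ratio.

Begin with what generates the counts. At a given oleate supply, the rate is approximately v = a × E × f(C), where a is a constant, E is uninhibited enzyme, and f(C) increases with nearby cholesterol until saturation. The treated-to-vehicle ratio is therefore:

R = (E_treated ÷ E_vehicle) × [f(C_treated) ÷ f(C_vehicle)].

The simulation needs the first factor alone. However, cholesterol accumulates around blocked ACAT, raising the second factor above one. If that factor were two, half-recovered enzyme would appear fully recovered, and further recovery could produce an overshoot. The fit would predict that inhibition ends too soon. Whole-cell cholesterol cannot supply a correction because C is local.

The second factor cancels when both samples receive the same excess cholesterol, which leads to this procedure.

1. Harvest triplicate treated and vehicle wells before washout and 15, 30, 60, 90 and 120 minutes after identical washes.
2. Disperse the native membranes with 75 µL per well of 2.5% CHAPS, 1 M KCl, 50 mM Tris, 1 mM EDTA and protease inhibitors. Measure protein.
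3. Fix C by vortexing 10 µL lysate into 100 µL micelles (1.8 mM cholesterol, 11.1 mM phosphatidylcholine, 9.3 mM taurocholate). Allow five minutes on ice.
4. Shake with about 10 nmol radiolabeled oleoyl-CoA on albumin at 37°C for exactly ten minutes.
5. Extract in chloroform:methanol (2:1) with 50 µg cholesteryl oleate carrier. Count the ester after TLC in petroleum ether:diethyl ether:acetic acid (90:10:1).
6. Compute (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), then recalculate R at each time.

This reasoning requires linearity with time and protein, and inhibition that survives preparation. K-604 inhibition does, but verify each compound with an unwashed dose series. Any remaining overshoot calls for checking cholesterol saturation and enzyme abundance. If the new curve looks exponential, obtain k by fitting R(t) = 1 − [1 − R(0)] × exp(−kt).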